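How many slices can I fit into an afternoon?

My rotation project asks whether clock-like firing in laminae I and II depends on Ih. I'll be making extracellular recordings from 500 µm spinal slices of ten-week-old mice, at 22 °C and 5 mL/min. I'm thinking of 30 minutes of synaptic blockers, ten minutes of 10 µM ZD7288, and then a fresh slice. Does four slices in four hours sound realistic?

Each slice needs two hours of recording, plus setup. In your preparation, 10 µM ZD7288 can take well over an hour to get close to full block, for reasons that remain unresolved. A unit still ticking away after ten minutes could easily be one that needs Ih.

Give 5 µM NBQX plus 20 µM picrotoxin for 30 minutes and use minutes 25–30 as your baseline. Then add ZD7288 on top for 90 minutes and take the spontaneous rate over the closing five. Anything down by at least 80% counts as inhibited. You should see that in roughly three quarters of the units that keep firing through the synaptic blockers.

You also need some slices that get vehicle for the same 90 minutes, because a unit can fade by itself over so long a session. Even with those controls, an off-target effect is possible, so present silencing as evidence for Ih dependence that stops short of proof.

Plan on one slice per four-hour slot, or book five to six hours and do two.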